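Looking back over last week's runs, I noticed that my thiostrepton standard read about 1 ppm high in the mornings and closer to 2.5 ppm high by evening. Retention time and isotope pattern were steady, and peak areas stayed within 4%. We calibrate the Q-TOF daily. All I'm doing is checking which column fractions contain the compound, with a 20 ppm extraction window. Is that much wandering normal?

Yes, a drift of 1.5 ppm over a day is normal for a Q-TOF. It usually comes from small temperature changes affecting the flight tube and electronics after calibration.

Your worst error of 2.5 ppm sits comfortably inside a 20 ppm window, so it won't make you miss a fraction, and the steady retention time, isotope pattern and areas all indicate a well-behaved system. Keep the daily calibration and carry on checking fractions as you are.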